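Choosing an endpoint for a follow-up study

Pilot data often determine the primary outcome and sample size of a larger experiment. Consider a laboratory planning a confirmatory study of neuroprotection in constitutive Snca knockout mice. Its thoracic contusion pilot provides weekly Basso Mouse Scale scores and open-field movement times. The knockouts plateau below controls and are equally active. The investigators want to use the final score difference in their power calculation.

First challenge injured mice of both genotypes with a D1/D5 agonist. On days 7 and 14, score blind, inject SKF-81297 (1 mg/kg intraperitoneally), rescore after 15 minutes and compare the changes. Untreated knockouts can sit about two points lower despite greater axon survival, probably because injury exposes weak dopaminergic drive. A passing improvement restricted to knockouts, without greater activity, suggests that the pilot gap reflects drive and is a poor basis for sizing a protection study. Power that study on axon and neuron counts. Because supporting evidence is sparse, verify any response against vehicle.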